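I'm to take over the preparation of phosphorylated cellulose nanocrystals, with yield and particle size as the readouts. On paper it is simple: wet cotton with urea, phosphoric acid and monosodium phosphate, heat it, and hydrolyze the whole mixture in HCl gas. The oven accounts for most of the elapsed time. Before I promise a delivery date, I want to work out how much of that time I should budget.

My first instinct is to budget only for evaporation, but that mistakes a cure for a drying step. At 105 °C this mixture keeps shedding mass for at least two days. With no wash, whatever remains goes into the reactor, and cotton from an abbreviated cure blackens there almost immediately at room temperature. There would be no getting it back. A 72-hour cure avoids this.

Could I use the usual quick cure at 150 °C instead? That may or may not make exposure safe. I would first have to split a small batch between that schedule and the long one, condition both at equal humidity, and gas both unwashed in the same way. If only the quick half blackened, that cure would be insufficient.

For now I just need product. I'll mix anhydroglucose units, acid, phosphate salt and urea at 1:0.5:0.5:4.7 by moles in water, cure with venting, and accept the light brown surface. Then come blending, moisture uptake to around 6.5 wt% of the mixture, and four hours in 1.1 bar HCl at room temperature. My delivery date will include three whole days at 105 °C.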